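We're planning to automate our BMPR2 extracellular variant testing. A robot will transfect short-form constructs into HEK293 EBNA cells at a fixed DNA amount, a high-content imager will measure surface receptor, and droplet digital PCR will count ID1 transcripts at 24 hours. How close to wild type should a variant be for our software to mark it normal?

No cutoff justifies that label, since a variant can pass in EBNA yet fail reporter assays elsewhere. Host or assay could be responsible, so route passing variants into a BRE-luciferase comparison of EBNA and endothelial cells at three DNA doses, with identical timing and serum. Include wild type, empty vector, binding-defective controls and N126S. Trust the endothelial result if only EBNA passes throughout, and adopt any conditions that expose the defect in EBNA. Have the software print "unclassified" pending this comparison, and "no defect detected under these conditions" when both lines pass and defective controls fail.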